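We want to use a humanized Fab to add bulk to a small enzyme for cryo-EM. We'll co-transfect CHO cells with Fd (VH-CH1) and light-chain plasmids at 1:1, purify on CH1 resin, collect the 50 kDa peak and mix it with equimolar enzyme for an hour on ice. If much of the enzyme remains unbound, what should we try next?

Your mixing ratio assumes that everything in one size fraction is one molecule. When a relative has the same size and the same feature used to select it, it silently swells the count. Blots of edited malaria parasites show the problem: a probable fragment of tagged Cas9 can run with a target bearing the same tag and be scored as that target.

Here the extra material could be Fd paired with Fd. You would be adding less Fab than you thought, and might discard a good antibody as weak.

Some humanized heavy chains bypass BiP retention and are secreted as stable, disulfide-linked homodimers in spite of the light chain. CH1 capture, SEC-MALS, gels and melting curves won't show which species dominates. Before changing antibodies, use non-reduced intact LC-MS to look for the calculated Fd–Fd mass beside Fd–light. If you find it, transfect again with more light-chain plasmid. A fivefold excess is a reasonable start, though the evidence is thin and comes from IgG. Then recheck intact mass and binding before making grids.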